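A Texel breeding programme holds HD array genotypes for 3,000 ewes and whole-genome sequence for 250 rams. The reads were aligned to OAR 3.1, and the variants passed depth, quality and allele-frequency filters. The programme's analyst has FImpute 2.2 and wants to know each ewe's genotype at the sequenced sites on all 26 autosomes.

Array designers favour sites that assay cleanly, so duplicated, misassembled or highly polymorphic stretches tend to receive few markers. Sequencing those same stretches yields extra variants, partly because differences between copies resemble alleles. Since imputation identifies haplotypes through markers, information is scarcest where most must be inferred. Submitting every filtered variant therefore risks local errors, and FImpute may abandon the entire chromosome.

It follows that counting can reveal the risk beforehand. For each non-overlapping megabase, calculate:

S = sequence variant count / chromosome's median variant count

A = array marker count / chromosome's median marker count

Flag low A, particularly with high S. There is no validated threshold, and imbalance does not guarantee failure, so reserve removal for blocks that stop the run. For this setup, the known one is chromosome 10 at 70–74 Mb, though the evidence is thin and your ratios should be checked. Take it out of both genotype sets and the map, reindex, and declare it untested.

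Finishing supplies no missing information. Therefore cross-validate in five folds, withholding rams and masking them to array sites, and distrust windows whose true-versus-imputed correlation is under roughly 0.7.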